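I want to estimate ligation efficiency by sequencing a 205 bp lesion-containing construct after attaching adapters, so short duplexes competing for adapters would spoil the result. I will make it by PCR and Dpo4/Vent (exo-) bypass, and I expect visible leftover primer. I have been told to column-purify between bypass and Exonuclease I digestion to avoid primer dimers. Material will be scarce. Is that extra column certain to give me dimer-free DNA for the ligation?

It is a working remedy and you should use it, but it does not guarantee dimer-free DNA. Digesting directly in a bypass mix with leftover primers and dNTPs can yield dimers, which Exonuclease I cannot remove once they are duplex. The evidence is accumulated bench practice, with no controlled comparison. The column removes both polymerases and their nucleotides before the 37 °C incubation, but it does not undo dimers made earlier. You will probably lose some DNA.

Purify on silica immediately after the 1 h bypass at 55 °C, and return the DNA to a compatible buffer with magnesium. Add 0.5 µl of heat-labile Exonuclease I per 100 µl for 4 min at 37 °C. Use ice while the block heats, then inactivate at 80 °C for 1 min. Column-purify into 50 µl of 10 mM Tris-HCl, pH 8.0.

Inspect the product by native and denaturing PAGE, since any dimer carried over from PCR or bypass would need gel purification. Expect a clean 205 bp product, and take that DNA into your adapter ligation.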